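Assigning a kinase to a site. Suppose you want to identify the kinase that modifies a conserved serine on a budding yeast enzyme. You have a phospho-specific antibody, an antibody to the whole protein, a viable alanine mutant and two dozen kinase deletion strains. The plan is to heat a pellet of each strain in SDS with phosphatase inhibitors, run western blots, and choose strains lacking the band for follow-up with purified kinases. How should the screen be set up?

Establish which extraction shows the site in wild-type cells before processing any deletion strain. The screen scores missing bands, so a preparation that removes the signal makes every strain look like a hit, or makes the site appear unused.

Hot SDS extraction does exactly this to phosphoserine 97 of Cdc34. Its antibody detects nothing in those extracts, even with fluoride and EDTA included, whereas glass-bead lysates give a band without enrichment. The heating may be at fault, though incomplete release or lingering phosphatase activity could also account for the difference. Many other phosphoserines withstand brief boiling, so test your own as follows.

1. Divide one wild-type culture in two, and extract half in hot SDS as planned.
2. Pellet the other half at 4°C and freeze it at once in liquid nitrogen.
3. Wash that pellet in water. Resuspend it in 300 µl of 50 mM Tris-HCl pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100 and 50 mM NaF, plus protease inhibitors.
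4. Beat with 0.5 mm acid-washed glass beads until the protein is near 5 µg/µl, usually three rounds of one minute.
5. Mix about 50 µg with Laemmli buffer, omitting the heating to be safe. Run it beside an equal amount of the SDS extract, and probe with both antibodies.
6. Verify that any phospho band is absent from the alanine mutant and from excess unphosphorylated recombinant protein. A shift on truncation further confirms its identity.

If both extracts are blank, test the antibody on a phosphorylated standard, and add some standard before lysis to see whether its signal survives.

Native lysates can retain active phosphatases, which hot SDS rapidly denatures. Screen with hot SDS if its specific band is at least as strong, and with unheated bead lysates if they give the better signal. Then pursue the deletions that lose the phospho band while retaining the enzyme.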